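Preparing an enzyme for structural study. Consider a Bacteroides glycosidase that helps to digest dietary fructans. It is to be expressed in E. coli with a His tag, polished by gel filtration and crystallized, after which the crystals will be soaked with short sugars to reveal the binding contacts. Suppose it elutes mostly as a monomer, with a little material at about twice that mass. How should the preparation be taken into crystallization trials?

The small, earlier peak is what catches a crystallographer's eye, because abundance does not show which species will pack into a lattice. In at least one tagged bacterial protein, the minor dimer is reported to be the sole source of crystals. At 4 °C it reportedly overtakes the monomer in roughly three days, yet the stored protein gradually stops crystallizing, for reasons that remain unsettled. Both discarding a small peak and waiting for it to grow therefore carry a risk.

Collect the glycosidase as two pools, concentrate each and screen them separately without delay. Flash-freeze the surplus, and verify that a thawed portion crystallizes before treating it as stock.

If the dimer gives a reproducible hit and soaking demands more, set replicate drops while it is fresh. Refrigerate a little unseparated protein from that batch for three days, isolate its dimer and immediately set it at the same concentration in the same condition. Equal performance justifies ageing a larger portion. With poorer performance, supply the sugar soaks from a new preparation.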